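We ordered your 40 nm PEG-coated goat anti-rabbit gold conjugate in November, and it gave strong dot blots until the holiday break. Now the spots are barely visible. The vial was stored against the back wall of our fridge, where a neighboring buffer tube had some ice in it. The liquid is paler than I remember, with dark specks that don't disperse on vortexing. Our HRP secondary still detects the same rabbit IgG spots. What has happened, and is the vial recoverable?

The conjugate most likely froze against the back wall and aggregated irreversibly, so I would replace the vial. As ice forms, it concentrates the particles and salts into small pockets of liquid, where even PEG-coated gold can clump. That explains the dark specks and paler liquid, while your HRP result shows that the rabbit IgG spots are fine. Microbial growth is a much less likely cause, worth considering if there is cloudiness or the vial was diluted without preservative, and it also calls for replacement.

Specks that survive vortexing rarely return to working particles, and prolonged sonication can damage the antibody. There may be some usable conjugate left if the liquid is still pink or red, though. Spin at about 200 to 300 × g for two minutes to remove the clumps and keep the supernatant. An absorbance peak around 525 to 535 nm indicates surviving single particles, and its height against the supplied OD tells you roughly how much remains. If the liquid is gray, blue or nearly colorless, discard it.

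Test any red supernatant on a rabbit IgG dilution series, such as 100, 10 and 1 ng per spot, diluting it less than usual to restore your previous working OD. If the signal returns, it can cover qualitative work for now. If it stays faint, the remaining conjugate has lost activity too, and your HRP secondary is the better stopgap.

Keep the replacement at 2 to 8 °C in a box on a middle shelf, away from the walls and cold air outlet. Put a min/max thermometer there for a few nights first, and check other freeze-sensitive reagents stored near the old vial. When you reorder, send us the lot number, a photo and the storage history. Recording the new vial's spectrum and a dot blot on arrival will give you a useful baseline.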